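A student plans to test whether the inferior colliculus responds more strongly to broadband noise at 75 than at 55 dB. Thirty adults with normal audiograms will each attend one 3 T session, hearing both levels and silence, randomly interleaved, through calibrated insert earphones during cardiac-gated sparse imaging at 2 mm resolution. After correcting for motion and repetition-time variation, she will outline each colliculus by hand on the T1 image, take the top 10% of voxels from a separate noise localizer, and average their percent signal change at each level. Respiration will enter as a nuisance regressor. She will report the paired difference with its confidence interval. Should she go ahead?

My first question is what the participants will hear besides the intended noise. The scanner itself drives the colliculus, but sparse imaging lets the stimulus play in quiet gaps and largely separates its response from the response to acquisition. The insert earphones also act as earplugs, reducing pump and ventilation noise, so 55 dB should be clearly audible with normal hearing. Their tubing shapes the spectrum, but does so alike at both calibrated levels. The louder noise might engage the middle-ear reflex in some listeners, although that would slightly shrink a 20 dB contrast rather than create one.

Cardiac gating reduces the effect of brainstem pulsation, but it also varies the time available for longitudinal recovery, which could produce fluctuations rivalling the response. She corrects for that, and random interleaving makes the remainder unlikely to follow sound level. Louder sounds could also alter breathing or provoke movement. However, 75 dB is moderate, and both are accounted for. If breathing does track the stimulus, its regressor is more likely to cost some precision than to manufacture a difference.

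Then I wonder whether voxel selection favours one answer. Taking the top 10% would be circular if it used the test data, but her localizer is separate. Its level could tilt selection somewhat towards particular voxels, yet the comparison within those sound-responsive voxels remains valid. Each colliculus holds roughly a few dozen voxels at this resolution, so she will average only a handful. That adds noise, as would slight misalignment with the T1 outline, but the same voxels serve both conditions. Percent signal change also shares one silent baseline.

None of these risks seems likely to produce a misleading paired difference, and I am fairly confident that the design answers her question about the collicular BOLD response. She should go ahead as planned.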